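Crossing two yeast mutants is meant to reveal whether one defect worsens or relieves the other. For one cell-cycle protein, the answer reportedly reverses when the mutant carries a detection tag. Nobody knows why, but the tagged strain cannot speak for the untagged one.

Imaging dye-labelled peptides is meant to reveal how well they mix in fibres. Yet the answer can depend on which peptide carries which dye, probably because the dyes perturb their interactions unequally. These cases share a pattern, in which labelling becomes an unplanned variable.

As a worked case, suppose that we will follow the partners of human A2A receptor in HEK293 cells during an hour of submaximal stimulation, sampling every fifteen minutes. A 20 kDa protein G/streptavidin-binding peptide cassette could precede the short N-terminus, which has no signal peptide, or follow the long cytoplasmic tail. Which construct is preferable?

The cassette corresponds to the yeast tag, and choosing its end resembles assigning the dyes. At the tail it lies beside the signalling machinery, where obstruction would weaken the response. The time course could then understate what that dose normally does.

Unlike the dye assignments, these alternatives include one known to be faithful in the relevant assay. N-terminally tagged A2A produces cAMP like wild type, so neither shortness nor a missing signal peptide disqualifies that end. The C-terminal fusion has normal antagonist affinity but an agonist EC50 about 20 times higher, probably from defective Gs coupling.

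Choose the first construct. Use antagonist saturation binding to match about three clones to untagged controls, since spare receptors can conceal poor coupling. Then compare whole CGS21680 curves, accepting an EC50 ratio near one and a similar maximum.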